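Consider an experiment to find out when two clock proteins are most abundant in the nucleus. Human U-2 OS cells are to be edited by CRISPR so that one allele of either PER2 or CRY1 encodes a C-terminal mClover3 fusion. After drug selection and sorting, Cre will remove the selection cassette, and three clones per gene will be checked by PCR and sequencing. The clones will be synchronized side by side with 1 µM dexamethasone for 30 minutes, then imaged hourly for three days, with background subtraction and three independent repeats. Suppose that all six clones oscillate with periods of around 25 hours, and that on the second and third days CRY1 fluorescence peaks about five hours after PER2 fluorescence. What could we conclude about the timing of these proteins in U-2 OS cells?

The signal begins with transcription of the edited allele. Removing the cassette restores nearly native transcript regulation, and a C-terminal fusion is translated along with its protein. The untagged allele goes unseen, but it responds to the same clock.

The fusion must then bind its partners, enter the nucleus and be degraded, and the tag could disturb any of these steps. To create the whole delay, it would have to shift one protein by five hours or set the two groups of clones that far apart. Similar, near-normal periods in all six clones argue against a distorted clock. The untagged allele could mask a subtler change in fusion turnover, but a shift this large is unlikely, and later CRY1 expression fits its known transcriptional regulation.

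Next, mClover3 must mature, so molecules degraded early are never counted. Maturation takes roughly an hour or less and involves the same fluorophore in both fusions. Different protein lifetimes could therefore alter the apparent gap by only a fraction of an hour.

Finally, nuclear measurement leaves out cytoplasmic protein, as the question requires. Dexamethasone does induce PER2 directly, but that burst should have faded by the second and third days, when the peaks are compared.

The reasonable conclusion is that both proteins oscillate in U-2 OS cells, with nuclear CRY1 peaking about five hours after PER2, or about a fifth of a cycle. This describes average timing across separate clones and does not establish whether synthesis, import or degradation causes the delay.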